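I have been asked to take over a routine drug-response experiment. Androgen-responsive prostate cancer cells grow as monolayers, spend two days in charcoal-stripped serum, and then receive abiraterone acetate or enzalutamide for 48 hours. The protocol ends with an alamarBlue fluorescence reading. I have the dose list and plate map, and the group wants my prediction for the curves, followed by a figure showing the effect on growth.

A quick answer would predict falling curves, then mistake rising ones for proliferation. I should expect fluorescence to climb above vehicle with dose while DNA and ATP barely move or dip. These drugs seem to make each cell reduce more dye.

My growth figure must therefore come from DNA or direct counts. I will add matched DNA and ATP wells at every dose and look at the cells before harvesting. I still want drug-and-dye blanks and a linearity check, starting at 3% reagent for two hours, but neither contains treated cells, so neither can expose this effect.

I will run vehicles in both sera and normalise the blank-subtracted readings to the stripped-serum one, since deprivation alone lowers them all. Then I will calculate R = relative fluorescence / relative DNA. The dye exaggerates cell number by 100 × (R − 1) percent.

If R stays above one over independent repeats, I will write "increased reducing activity per unit DNA". This behaviour is documented in very few lines, so I need a pilot before promising any magnitude.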